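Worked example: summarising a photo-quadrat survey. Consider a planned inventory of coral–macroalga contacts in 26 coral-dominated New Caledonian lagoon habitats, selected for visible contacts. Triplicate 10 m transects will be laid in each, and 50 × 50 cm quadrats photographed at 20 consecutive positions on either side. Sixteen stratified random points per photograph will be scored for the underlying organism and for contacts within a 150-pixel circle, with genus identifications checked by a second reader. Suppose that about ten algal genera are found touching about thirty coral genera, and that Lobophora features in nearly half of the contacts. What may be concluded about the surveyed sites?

My first question is whether the sampling is too thin to describe these sites. Twenty-six habitats with three transects and forty photographs per transect give 3,120 photographs and nearly 50,000 points. I would still expect rare genera and pairings to be missed, so the totals are minimums. But overturning the main pattern would require missing a large share of the common contacts, which is unlikely with so many points spread across the quadrats. More sampling would mostly lengthen the list of rarities.

I also wonder about choosing habitats for their visible contacts. That would inflate an estimate of contact frequency across the lagoon, but it does no harm to an inventory of the surveyed sites themselves.

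I would conclude that coral–macroalga contacts at these sites involve a wide range of partners, at least about ten algal and thirty coral genera, and that they are very unevenly shared among the algae. Lobophora, in nearly half of them, is very likely the leading algal partner and is the obvious candidate for follow-up experiments. That share describes how often it is seen touching coral. Whether it does so more than its cover predicts, or harms the corals it touches, is a separate question.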